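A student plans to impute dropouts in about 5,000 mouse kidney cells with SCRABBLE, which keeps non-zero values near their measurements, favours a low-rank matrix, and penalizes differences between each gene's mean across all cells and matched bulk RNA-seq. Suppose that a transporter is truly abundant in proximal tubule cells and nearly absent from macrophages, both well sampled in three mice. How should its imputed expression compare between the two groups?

The thing I'd weigh is whether the bulk term could drag both cell types towards a common value. It supplies one constraint per gene, on the mean of 5,000 cells, and says nothing about how expression is shared among them. Suppose, roughly, that 2,000 cells are proximal tubule, at 100 units each, and the rest are near zero. The mean is 40, and a bulk value of 40 is satisfied perfectly with the contrast intact.

Against that single constraint, an abundant transporter should be detected in most of those 2,000 tubule cells, and each measurement anchors its own entry. Macrophage zeros are freer to move, but the low-rank term fills them according to patterns shared across genes. Tubule versus immune identity involves hundreds of genes and will be among the strongest patterns in the matrix, so it favours keeping the transporter low in macrophages.

A related concern is that dissociation changes cell proportions, so the bulk and single-cell means may disagree. If the bulk value were 60 instead of 40, the fit would have to find up to 20 extra units per cell. Even if all of that were spread over the 3,000 other cells, they would reach about 33, against 100 in the tubule. That is a pessimistic case, since some of the increase would go into tubule dropouts and the penalty need not be met exactly. Erasing the difference would take a bulk mean close to the level in tubule cells themselves, together with a very heavy bulk weight.

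You should expect imputed expression to remain clearly higher in proximal tubule cells than in macrophages, in all three mice. Macrophages may acquire some low non-zero values and the exact fold difference may shift, so the student shouldn't read those values as evidence of macrophage expression, but the comparison should hold.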